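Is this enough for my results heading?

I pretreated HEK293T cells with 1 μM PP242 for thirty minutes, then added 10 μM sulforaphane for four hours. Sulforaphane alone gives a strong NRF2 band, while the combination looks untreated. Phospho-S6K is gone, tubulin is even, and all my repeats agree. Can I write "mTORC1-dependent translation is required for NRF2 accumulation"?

For now, write "PP242 prevents NRF2 accumulation," and add that this may be independent of mTOR. Your phospho-S6K blot confirms inhibition without showing that it caused the missing band. Translation is an appealing explanation for such a short-lived protein, but HEK293T cells can induce NRF2 despite Torin1, rapamycin or starvation even when PP242 stops them. Support for that pattern is modest and not every lab agrees, so try it yourself.

Repeat your experiment with added arms for 250 nM Torin1, 20–100 nM rapamycin, and serum and amino acid deprivation, giving each a partner without sulforaphane. Take most care over Torin1, which is chemically distinct from PP242 and, unlike rapamycin, strongly suppresses 4E-BP1 phosphorylation. Adjust the two active-site inhibitors until phospho-S6K and phospho-4E-BP1 fall equally.

Subtract each partner's NRF2-to-tubulin ratio from the stimulated ratio, and test these differences against vehicle's. A block confined to PP242 is probably off-target. One shared by Torin1 justifies testing mTOR genetically. Only then should you ask about translation.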